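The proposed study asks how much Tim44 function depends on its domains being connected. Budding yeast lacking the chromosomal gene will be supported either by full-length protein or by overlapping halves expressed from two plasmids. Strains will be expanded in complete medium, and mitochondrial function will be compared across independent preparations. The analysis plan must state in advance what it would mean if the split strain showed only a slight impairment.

A living culture of this strain demonstrates Tim44 function, but does not identify the form of the protein supplying it. Full-length Tim44 can reappear after one night without selection. A slight impairment following the proposed expansion could therefore reflect either capable halves or a larger defect masked by intact protein, and replication would not separate these readings.

The culture protocol will be amended to select for both plasmids from the maintenance plate through to harvest. Both strains will carry matching markers and be collected in log phase from selective glucose medium at 30°C. That combination gives split-strain mitochondria with no full-length protein detectable by immunoblot, although the contribution of selection itself is likely rather than established.

Every preparation will be blotted next to a full-length control, using antibodies covering both halves and the intact protein. Split preparations with a full-length band will be discarded before functional results are examined, and exclusions will be reported.

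We will interpret a slight impairment as substantial activity of the separated halves only when it occurs in preparations that pass this check.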